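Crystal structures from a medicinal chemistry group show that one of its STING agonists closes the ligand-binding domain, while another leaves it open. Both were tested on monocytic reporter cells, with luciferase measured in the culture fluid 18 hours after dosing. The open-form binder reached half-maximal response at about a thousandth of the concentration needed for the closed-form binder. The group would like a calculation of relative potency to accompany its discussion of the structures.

The two compounds act at vastly different concentrations, yet they were compared through one collection of an accumulating product. Their speeds may differ enough to shape the result.

Consider simple binding at a constant concentration c. Occupancy approaches equilibrium at the rate k_on × c + k_off. Near half occupancy, c equals k_off/k_on, so this rate is 2 × k_on × c. With comparable association constants, a compound working at a thousandth of the concentration settles about a thousand times more slowly. Cells add uptake and amplification, so this only illustrates how a lag could arise.

The culture fluid then sums all the reporter released since dosing. Saturating doses start promptly, whereas lagging low doses make up ground later, pulling the fitted midpoint downward. Dividing at 18 hours may catch one EC50 nearly settled and the other still falling.

Write the gap as G(t) = log10 EC50_closed(t) − log10 EC50_open(t). Subtracting the early gap from the late one gives

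D = G(late) − G(early) = log10(S_open/S_closed),

where each S is that compound's early EC50 divided by its late EC50. The potency ratio is thus multiplied by 10^D between readings, a factor that can exceed ten.

Estimate D from parallel 8-hour and 24-hour titrations, repeated independently. Provide two extra decades of dilution, and require an upper and lower plateau even at 8 hours. If D is close to zero with a narrow confidence interval, one ratio describes that period. If the interval excludes zero, publish each ratio with its hour, and take more time points to learn whether G stabilizes.

Next, test the lag directly. Treat cells at each compound's EC80, stating the hour that defined it, and track loading-normalized phospho-STING for several hours.

Even a clear delay cannot be credited to the structures. The idea that open-form binders are slowed by a partly inhibited STING assembly is unproven, and dilution alone could account for it.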